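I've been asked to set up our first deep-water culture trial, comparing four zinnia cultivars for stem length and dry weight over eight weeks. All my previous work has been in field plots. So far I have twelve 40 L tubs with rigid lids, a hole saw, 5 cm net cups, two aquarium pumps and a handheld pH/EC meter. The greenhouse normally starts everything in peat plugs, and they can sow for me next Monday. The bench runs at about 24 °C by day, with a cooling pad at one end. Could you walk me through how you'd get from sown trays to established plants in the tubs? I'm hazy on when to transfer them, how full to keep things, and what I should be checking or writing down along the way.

I'd transfer at the first true leaf pair, when roots show at the plug base, usually two weeks after sowing. Ask for 50% extra seedlings, in rockwool if possible, since peat wicks strongly and can stay sodden. Peat will usually do if you keep it clear of the solution once roots are down.

Use three blocks of four tubs along the gradient from the cooling pad, randomising one cultivar to each tub within blocks. The tub is your replicate. Cut four to six holes per lid, about 20 cm apart, exclude light, and check that your pumps can drive an airstone in all twelve tubs.

Steady uniform seedlings with clay pebbles and fill until the solution just touches the plugs. Once roots hang 5 cm into it, lower it to 3 cm below the cups. Feel the plugs a few days later, since roots that cling together may wick solution across the gap and leave the peat short of air. Note any that stay sodden, and gently part their roots or lower all the tubs a little more. Start a complete feed at EC 0.8 to 1.0, rising to about 1.6 after a week, at pH 5.8 to 6.2. Top up to a marked line and replace fortnightly.

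Check bubbling and wilting daily. Log pH, EC, water added and solution temperature (ideally below 24 °C) three times weekly, and height weekly, calibrating the meter as you go. Decide now whether week zero is sowing or transfer, dry some spares at 65 °C for starting weights, and put up support netting before the stems lean.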